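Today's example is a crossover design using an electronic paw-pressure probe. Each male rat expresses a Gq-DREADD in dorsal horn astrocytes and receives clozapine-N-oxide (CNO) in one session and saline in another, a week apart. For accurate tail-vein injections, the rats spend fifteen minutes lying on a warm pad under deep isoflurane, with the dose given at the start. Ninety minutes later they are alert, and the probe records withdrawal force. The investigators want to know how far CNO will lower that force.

You should predict little or no drop, at ninety minutes or on later days. A precise probe and a within-animal comparison cannot recover an effect that was never induced.

Think about what the cord receives as the astrocytes switch on. With touch and movement arriving through Aβ fibers, nociceptive synapses strengthen. Without that input, they appear to weaken instead. These rats lie still through the deciding minutes, and waking them for testing comes too late. Don't predict analgesia either, because weaker synapses need not raise thresholds.

So change the dosing. Habituate the rats, inject 3 mg/kg intraperitoneally while they are awake, release them immediately, and record activity for at least fifteen minutes. Test at about 1.5, 4.5, 24 and 48 hours. For each rat, subtract the saline session's change from baseline from the CNO session's change. Run control-vector rats too.

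The sensory explanation rests mainly on recordings, and a direct anesthetic contribution remains possible. You can check whether dosing conditions matter by running awake and anesthetized sessions side by side.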